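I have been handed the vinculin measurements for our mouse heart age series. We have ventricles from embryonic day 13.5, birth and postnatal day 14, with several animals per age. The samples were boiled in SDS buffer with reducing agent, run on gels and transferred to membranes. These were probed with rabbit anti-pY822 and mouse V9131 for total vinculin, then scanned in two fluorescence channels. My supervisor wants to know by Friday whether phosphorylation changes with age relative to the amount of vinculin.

A total antibody reports only the molecules whose epitope it can reach, so I should consider whether my denominator includes the phosphorylated protein. In fixed sections of developing mouse heart, it would not. There, pY822 lies mainly in cytoplasmic puncta that V9131 misses, possibly because an altered conformation hides the epitope. With sections, I would need independent compartment markers and a specificity test that did not rely on overlap.

These samples, though, were boiled in SDS and reduced. The vinculin has been unfolded and separated from its partners, so the shape it had in the tissue no longer governs antibody access. The ordinary band ratio is appropriate.

I will confirm that both channels are unsaturated and within their linear range, subtract local background from each band, and divide pY822 by total vinculin in each lane. Then I will scale the ratios to the embryonic mean on the same membrane and compare ages, treating animals as replicates. That gives relative phosphorylation, which is what I was asked for.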